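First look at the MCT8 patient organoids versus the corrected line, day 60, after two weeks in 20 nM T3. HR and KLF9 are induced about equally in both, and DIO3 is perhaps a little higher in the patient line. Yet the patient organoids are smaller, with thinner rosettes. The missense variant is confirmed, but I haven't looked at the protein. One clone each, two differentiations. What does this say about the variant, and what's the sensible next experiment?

It says little about the variant yet, because two weeks in 20 nM T3 could easily hide a transport defect. At that dose, enough T3 may enter through other transporters to induce HR and KLF9 without MCT8. The variant may also retain partial activity, or MCT8 may contribute little in the cells dominating your RNA.

I wouldn't interpret the small DIO3 difference. With prolonged high T3, the MCT8 blocker silychristin can even raise these transcripts, so higher expression doesn't establish working transport, though genetic loss may behave differently. The size and rosette changes could be real, but with one clone each, clonal variation explains them just as well.

The next experiment I'd do is a direct uptake assay, followed by the checks below.

1. Measure labelled T3 uptake in monolayer neural progenitors from both lines over roughly 2 to 30 minutes. Use about 1 nM radiolabelled T3, or stable isotope T3 with LC-MS/MS, with and without 10 µM silychristin to block MCT8. Wash ice-cold and normalise to protein. Loss of the silychristin-sensitive component indicates a transport defect. If the corrected line has little of that component, compare wild-type and variant MCT8 in transfected COS-1 or JEG-3 cells.

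2. Check the protein by western blot and surface biotinylation or staining. Low abundance suggests instability, intracellular retention suggests faulty trafficking, and normal surface levels with poor uptake implicate transport itself. Avoid boiling the lysates, since membrane transporters can aggregate.

3. Repeat the organoid response after three days without T3, using 0, 0.1, 0.3, 1, 3 and 20 nM for 6 and 24 hours. Standard B27 contains T3, so use a T3-free supplement. A defect may delay induction or shift it to higher doses, but normal induction won't exclude one. Triac, which bypasses MCT8, should work equally in both lines. Start here if uptake assays aren't available, and also look for reduced T3 depletion from the medium over 48 hours against cell-free wells, allowing for the patient organoids' smaller size.

4. Before attributing the morphology to MCT8, check karyotypes and score it blind in two or three clones per genotype across three differentiations. Rescue by early Triac treatment would support a hormone supply problem.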